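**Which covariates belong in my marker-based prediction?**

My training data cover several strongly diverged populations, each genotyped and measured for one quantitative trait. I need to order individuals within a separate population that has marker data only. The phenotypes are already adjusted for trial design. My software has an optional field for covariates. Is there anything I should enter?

**Accepted answer**

Leave it empty and run genomic BLUP with just the intercept, provided your adjustment retained genetic differences among populations. Rank on predicted genetic values.

Although customary in association mapping, fixed population labels tend to hurt ordering within a new population, and principal components sometimes hurt enormously. Random cross-validation misses this because no tested population is new.

Labs disagree on how general this is, so check yours. Exclude one whole population at a time, score the prediction-phenotype correlation there, and compare mean and worst-case performance. Covariates must win consistently to stay.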